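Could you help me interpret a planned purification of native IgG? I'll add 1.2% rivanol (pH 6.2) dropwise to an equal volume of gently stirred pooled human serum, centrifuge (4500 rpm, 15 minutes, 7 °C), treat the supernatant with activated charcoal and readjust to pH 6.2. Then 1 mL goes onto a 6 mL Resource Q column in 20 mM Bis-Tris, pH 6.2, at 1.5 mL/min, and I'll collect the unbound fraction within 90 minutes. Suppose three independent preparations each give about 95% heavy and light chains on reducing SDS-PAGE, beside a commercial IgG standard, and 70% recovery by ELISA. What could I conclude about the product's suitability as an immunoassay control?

A reducing gel makes aggregated and monomeric IgG look alike, so the product could differ from the commercial standard without showing it. Substantial aggregation, however, usually requires strong acid, heat or foaming. Gentle stirring, brief charcoal contact and passage through a column at pH 6.2 are mild, and the antibody is never deliberately precipitated or acid-eluted. Enough aggregate to distort an ordinary immunoassay is unlikely.

The recovery figure compares purified IgG with IgG in serum. A calibrator error cancels in that ratio, but differences in matrix or subclass response need not. The large dilutions used for total IgG ELISA make matrix effects small. Some acidic IgG may be lost preferentially, but most IgG is positively charged at pH 6.2 and flows through, so the overall response should change little. Such selection would matter mainly for a subclass or antigen-specific control.

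Residual rivanol is another difference from the standard, and it is coloured and fluorescent. Charcoal treatment, dilution and plate washing should leave its signal negligible.

The results would therefore support a reproducible, roughly 95% pure, immunoreactive preparation suitable as a general human IgG immunoassay control. Its concentration should be assigned against a reference in the intended assay, and any antigen-specific titre would need its own measurement.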